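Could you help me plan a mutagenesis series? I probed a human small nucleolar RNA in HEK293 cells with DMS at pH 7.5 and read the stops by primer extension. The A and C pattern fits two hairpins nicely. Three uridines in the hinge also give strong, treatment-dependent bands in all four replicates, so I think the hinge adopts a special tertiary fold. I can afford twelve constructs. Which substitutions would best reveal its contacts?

Hold the order until you know what those three bases are. Pseudouridine reads as U and appears to react more readily with DMS, so your bands may need no special fold. A mutation could abolish one just by preventing modification, and you would mistake that for a broken contact. The association is not well established, and labs disagree, so test your hinge directly.

First, retain all three signals in your figure, but restrain the model with A and C only.

Next, take 30 micrograms of total RNA from unprobed cells and add the carbodiimide CMCT to 0.17 M in urea-bicine-EDTA, pH 9. After 10 minutes at 37 °C, precipitate it. Give it four hours at 37 °C in 50 mM sodium carbonate, 2 mm EDTA, pH 10.4, which leaves adducts on pseudouridine. Extend your primer on this and on mock-treated RNA.

Finally, allocate the constructs. CMCT-dependent stops identify probable pseudouridines, whose DMS bands do not justify a search for contacts. Clearly negative uridines are better candidates for an unusual environment. Positions obscured by natural stops remain undecided.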